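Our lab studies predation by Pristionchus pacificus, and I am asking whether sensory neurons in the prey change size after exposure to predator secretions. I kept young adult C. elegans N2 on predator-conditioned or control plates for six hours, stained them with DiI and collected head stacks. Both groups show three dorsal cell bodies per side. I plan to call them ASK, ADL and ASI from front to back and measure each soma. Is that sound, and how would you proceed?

Yes, use those names. Naming this row by position goes wrong when the C. elegans map is carried into another species, where different neurons may take up the dye. In P. pacificus itself, a similar row is most likely ADF, ASK and ADL. Your predators only conditioned the plates, however. The stained animals are adult N2, for which the standard map was made.

1. Code the file names so that whoever measures the cells does not know the treatment.
2. Orient each stack. Use the nose and pharyngeal bulbs to set the long axis, and the ventrally running amphid commissure to tell dorsal from ventral. Handle the left and right sides separately, because a projection through the whole head overlays them.
3. Label the dorsal cells ASK, ADL and ASI from anterior to posterior. The other filled amphid neurons, AWB, ASH and ASJ, lie more ventrally.
4. Step through the slices to separate touching cell bodies. If a cell is too faint or crowded to outline, record it as unscorable, and keep a tally of these for each treatment.
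5. Outline each soma by one fixed rule, and record either its largest cross-sectional area or its volume. Use unsaturated images taken with matching settings, since brighter staining can make a cell appear larger.
6. Average the two sides to obtain one value per neuron class per worm. Compare exposed and control groups across independently prepared plates, accounting for the fact that worms on one plate share an exposure.

It is also worth recording head width, so that you can distinguish a change in one neuron from a general difference in body size. You do not need extra reporters or axon tracing to name these cells, and you can begin with the stacks you already have.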